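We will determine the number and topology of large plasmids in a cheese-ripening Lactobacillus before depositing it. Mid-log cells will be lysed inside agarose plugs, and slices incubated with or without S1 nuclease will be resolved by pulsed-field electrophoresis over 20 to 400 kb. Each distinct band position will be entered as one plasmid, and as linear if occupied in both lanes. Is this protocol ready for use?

Reviewers often ask about shearing, but lysis inside the plugs takes care of that.

My concern is the rule of one entry per position. A single measurement merges whatever happens to match in it. Leaves engineered with part of the beet pigment pathway illustrate this: their main violet product, probably completed by a host enzyme, weighs the same as the expected betanin and is easily misnamed.

Here a circle could remain in the untreated well and, once linearized, coincide with a linear plasmid. Your deposit would list one plasmid too few.

I recommend revision, since a position occupied in both lanes establishes only that at least one plasmid is there. Add genome sequencing and replicon-specific Southern probes, and specify that the transfer includes the wells. A hidden circle's probe should mark the well without S1 and the shared band with it. Also replace the criterion for linearity, which some circles satisfy by banding untreated. Require a digest at one site well removed from the putative ends, giving two shorter fragments for a linear plasmid and one full-length fragment for a circle.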